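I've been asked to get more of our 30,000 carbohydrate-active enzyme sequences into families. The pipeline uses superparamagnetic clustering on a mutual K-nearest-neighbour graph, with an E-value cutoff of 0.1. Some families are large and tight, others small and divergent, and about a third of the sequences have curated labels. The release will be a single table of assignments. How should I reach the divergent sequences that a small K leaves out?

The obvious move is a much larger K, but that setting applies to everybody, including sequences that need no help. When a rule is relaxed everywhere to admit a few hard cases, the easy cases get decided afresh too, and some can come out worse.

Here my tight families would acquire extra edges, which probably blur their boundaries. I'd see errors climb, blame the remote homologues, and perhaps discard good additions. In fact, most of the added errors can come from previously clustered sequences, while newcomers are mostly placed correctly. The evidence for that split is thin, so I'll score shared, gained and lost sequences separately on our labels.

For the release I'll raise K in stages. I'll start at K=2, scan temperature until everything melts, and take the leaves, meaning clusters that melt without splitting into two or more groups of at least three. I'll freeze those assignments and replace each leaf with the member whose summed distance to the others is smallest. These representatives and all unassigned sequences go forward to K=6, and I'll repeat at 20, 64 and all neighbours, scoring representatives by their earliest assignment. Since freezing also keeps early mistakes, I'll compare each stage with fixed-K runs and stop when additions become too unreliable.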